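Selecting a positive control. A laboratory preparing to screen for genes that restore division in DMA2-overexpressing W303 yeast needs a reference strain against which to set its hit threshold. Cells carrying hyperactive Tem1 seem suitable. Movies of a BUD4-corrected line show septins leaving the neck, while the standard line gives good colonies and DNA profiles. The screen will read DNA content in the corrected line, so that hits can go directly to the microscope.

Validate the reference with both corrected BUD4 and the native truncation before setting any threshold. Correction changes this rescue: hyperactive Tem1 supports septin clearance and proliferation in both lines, but restores division by cytometry only in the truncated one. The intended positive control would read as negative. For each allele, compare control, defect, suppressor and combined strains, recording clearance, constriction, 1C recovery and growth as distinct outcomes. Set thresholds only from a reference that divides in the background being screened. Retest hits with both alleles, because suppressors differ in this dependence.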